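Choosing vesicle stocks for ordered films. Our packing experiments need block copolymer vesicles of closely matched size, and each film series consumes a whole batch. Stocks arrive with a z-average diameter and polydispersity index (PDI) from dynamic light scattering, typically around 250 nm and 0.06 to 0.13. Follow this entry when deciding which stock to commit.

1. Keep all stocks in this PDI range under consideration. Packing depends on the actual size spread, and the lowest PDI may belong to the broadest stock. Light scattering emphasizes aggregates and overlooks small particles, so √PDI is also unsuitable as a packing tolerance.
2. Image each stock by transmission electron microscopy. Set aside mixed morphologies, because they can disrupt ordering while escaping detection by scattering.
3. Measure small-angle X-ray scattering on aliquots at about 1% w/w, starting below q = π/R, where R is the mid-membrane radius. This captures the fringes that fade as radii diverge.
4. Fit a vesicle model with separate Gaussian spreads for radius and wall thickness. Include instrumental smearing, which would otherwise inflate the width.
5. Commit the stock with the smallest ratio of radius standard deviation to mean. Test a small film first, since even a relatively narrow 15% does not guarantee order.
6. If beamtime is unavailable, select by sizing several hundred vesicles per stock, preferably in cryogenic micrographs because drying deforms them.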